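Ordinary serum contains the very lipid that sphingosine kinase 1 makes. That may be why an inhibitor of this enzyme can seem weak in cultured cells: they get the product regardless. Lipid-depleted serum is the suggested test.

I also read that mosquito larvae develop normally on heavy doses of metabolically defective bacteria, but less well on light doses. The large inoculum probably delivers finished nutrients. Both experiments seem to have an uncounted supply that hides a real dependence.

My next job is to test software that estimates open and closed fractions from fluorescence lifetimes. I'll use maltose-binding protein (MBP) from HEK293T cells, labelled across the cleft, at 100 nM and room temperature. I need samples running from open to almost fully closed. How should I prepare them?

I'd be counting only the input I pipette, and any arriving with the material would flatten the series. The host cell could be my serum or inoculum. Every sample would then read closed, and I'd wrongly distrust the software.

I can't simply dilute this supply away. Wild-type MBP can purify closed from these cells, apparently keeping a host ligand through long washes and ion exchange despite its micromolar affinity for maltose. I'll use the weakened W340A pocket and verify a saturable response of the expected size. With a Kd near 280 µM, plain buffer should give my open sample, 280 µM maltose a half-closed one, and 10 mM one that is 97% closed.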